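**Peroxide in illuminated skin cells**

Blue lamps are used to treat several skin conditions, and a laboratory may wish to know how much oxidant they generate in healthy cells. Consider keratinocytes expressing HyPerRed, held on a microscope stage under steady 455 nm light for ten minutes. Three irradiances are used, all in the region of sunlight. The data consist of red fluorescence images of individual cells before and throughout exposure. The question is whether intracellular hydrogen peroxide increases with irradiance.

Raw brightness cannot answer this question, because the lamp also bleaches the sensor. Although HyPerRed emits red light, blue light progressively destroys its fluorescence. Oxidation can at most roughly double the signal, whereas bleaching losses keep growing.

The expected trace therefore stays level for about two minutes, possibly because the effects briefly cancel, and then descends. The strongest lamp gives the steepest, lowest curve even if it generates the most peroxide. The information lies in how much less the sensor fades than a probe that cannot respond.

1. Prepare keratinocytes expressing the peroxide-insensitive C199S variant, and record them at all three irradiances with the same settings and schedule. A decay curve fitted to the active sensor is no substitute, since the fit would absorb real signal.
2. For both probes, divide each cell's median fluorescence by its pre-exposure value: f(t) = F(t)/F(before).
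3. For each sensor cell, calculate R(t) = f_sensor(t)/mean[f_C199S(t)], using controls from the same irradiance and time point. If a sensor cell stood at 0.65 and the controls at 0.50, R would be 1.3 despite a 35% raw loss.
4. Plot mean R and its uncertainty alongside both uncorrected curves. Peroxide that increases with irradiance lifts R progressively further above 1.
5. Compare sensor and control statistically using the per-cell f values, before bleaching correction. Choose a Mann–Whitney test if bright cells skew the distribution.
6. Add peroxide under minimal illumination to verify that only the active probe responds. If a cellular source is suspected, removing it should reduce the corrected light response while sparing the response to added peroxide.

Evidence for the trace shape is limited and comes from yeast, so measure the plateau and fading rate locally. Dim light, intermittent light or a large peroxide dose may allow raw fluorescence to rise. The correction assumes that the probes bleach equally, and it yields relative changes rather than concentrations.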